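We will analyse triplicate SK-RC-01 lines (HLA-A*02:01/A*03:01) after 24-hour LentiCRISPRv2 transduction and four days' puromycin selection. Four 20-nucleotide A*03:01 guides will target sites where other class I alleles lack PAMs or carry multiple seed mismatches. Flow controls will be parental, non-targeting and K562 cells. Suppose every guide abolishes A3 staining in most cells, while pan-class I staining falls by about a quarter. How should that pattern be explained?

A pan-class I antibody sums the products of up to six classical alleles. HLA-A and HLA-B usually contribute more than HLA-C, so one HLA-A allele could reasonably supply, as a rough estimate, 15 to 30 per cent of the signal.

If a conclusion of allele-specific knockout later proved wrong, the likeliest unseen step would be cutting of A*02:01. Parental, non-targeting and K562 cells establish baseline and background staining, but none shows whether A2 survives in edited cells. Continuous Cas9 expression does give weak sites more chances to be cut. Here, however, the other alleles lack a PAM or carry multiple seed mismatches, which are the strongest barriers to cleavage. To explain the shared pattern, four different guides would each have to overcome those barriers to a similar extent, and the two HLA-A alleles together would have to contribute unusually little. Off-target cutting would more probably show up as one guide causing a deeper fall than the others.

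Timing could also mislead, because protein made before editing lingers at the surface. A3 staining has already disappeared in most cells, however, so residual protein is unlikely to conceal much. The remaining A3-positive minority will modestly dilute the fall measured across the whole population.

The pattern is best explained by efficient, selective knockout of A*03:01, with A2, HLA-B and HLA-C supplying the remaining three quarters of the staining. The quarter lost only approximates the original A3 share, since editing is incomplete and the other alleles may gain slightly from reduced competition for assembly. Co-staining with an A2 antibody such as BB7.2 would document selectivity directly, and A2 should be retained in the A3-negative gate.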